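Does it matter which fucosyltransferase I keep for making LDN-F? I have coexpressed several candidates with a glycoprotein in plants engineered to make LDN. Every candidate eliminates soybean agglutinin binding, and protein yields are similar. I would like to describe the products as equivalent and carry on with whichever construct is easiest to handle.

The usual screen counts lost lectin binding as LDN-F gained, which overlooks that an antenna without GalNAc also fails to bind. Enzymes can therefore tie in your assay while making different mixtures. Schistosome FucTD and FucTE put LDN-F on most glycans without detectable fucosylated terminal GlcNAc. Hybrid FucT9a makes plenty of that side product and less LDN-F. This is known from just one carrier in Nicotiana benthamiana, so choose by measuring your own products.

Start with an anti-LDN-F blot, including protein made without added fucosyltransferase. Use it only for ranking, because minor motifs can stain clearly.

For proportions, take mass spectra of PNGase A-released glycans before and after treatment with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. Confirm that the control loses all its antennae. Both fucosylated products resist these enzymes, so survival alone does not identify LDN-F. On the same core, the side product is 203 Da lighter. Express each as a fraction of the summed glycan signal after digestion, see that the ranking matches the blot, and keep the enzyme with the most LDN-F and least side product.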